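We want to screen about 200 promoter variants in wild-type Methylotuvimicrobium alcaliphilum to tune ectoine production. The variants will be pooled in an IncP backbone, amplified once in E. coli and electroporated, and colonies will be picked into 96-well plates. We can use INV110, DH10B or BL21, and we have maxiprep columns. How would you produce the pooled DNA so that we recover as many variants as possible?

The amplification does more than make copies, because it also determines the chemical state in which your library enters a different species. Each host leaves its own set of methyl groups on DNA, and a recipient's defences may pass one set and attack another. Since all the members of a pool share a host, one poor choice affects them all.

Your candidates differ in just this respect. INV110 has neither Dam nor Dcm, BL21 has only Dam, and DH10B has both. Choosing unmethylated DNA, as people often do for difficult bacteria, could cost you the entire library here.

Amplify in DH10B. It is a particular fact about M. alcaliphilum that plasmid from Dam⁺ Dcm⁺ E. coli transforms it, while plasmid from hosts missing Dcm or both enzymes does not. The marks probably prevent cutting, though this hasn't been shown, and BL21 is excluded by inference. Before committing the pool, pulse a small portion beside a known vector from DH10B and a no-DNA control. Calculate colonies / (micrograms × fraction plated), and scale up to several colonies per variant. If IncP yields remain too low, consider a recipient cured of its native plasmid, since that possible competitor would also be waiting after conjugation.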